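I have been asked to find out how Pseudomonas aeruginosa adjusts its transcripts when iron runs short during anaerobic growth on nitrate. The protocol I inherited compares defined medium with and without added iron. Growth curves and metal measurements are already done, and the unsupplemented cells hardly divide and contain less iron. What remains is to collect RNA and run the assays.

These nearly arrested cells are respiring nitrate, which takes a lot of iron. They may be too deprived to respond, leaving PrrF and pvdS almost flat despite their low iron content. I need cells that still grow, so I will give both arms 5 µM Fe(II) and 1 mM calcium, then add 10 µM calprotectin, an Fe(II)-binding protein, to one and buffer to the other. Because laboratories report mixed outcomes, I will verify at about 8 hours that growth continues and both transcripts have risen strongly.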